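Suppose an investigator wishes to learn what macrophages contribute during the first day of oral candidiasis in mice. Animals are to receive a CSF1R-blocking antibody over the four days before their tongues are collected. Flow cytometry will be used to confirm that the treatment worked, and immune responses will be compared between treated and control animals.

Most people would first look for fewer macrophages. In this setting, however, total Langerin⁻ macrophage-like cells show no clear decline even when treatment succeeds. Blockade depletes Langerin⁺ dendritic cells, and their loss is the proper measure of success.

Before assigning any phenotype, obtain separate absolute counts of Langerin⁺ cells, Langerin⁻ residents (Ly6C⁻CCR2⁻) and recruits (Ly6C⁺CCR2⁺) among CD11c⁺MHCII⁺ leukocytes. Use infected, isotype-treated animals as the reference, and cross-check residents in uninfected animals with and without antibody. Describe the depletion as broad if residents also decrease, and as selective within that gate if they persist.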